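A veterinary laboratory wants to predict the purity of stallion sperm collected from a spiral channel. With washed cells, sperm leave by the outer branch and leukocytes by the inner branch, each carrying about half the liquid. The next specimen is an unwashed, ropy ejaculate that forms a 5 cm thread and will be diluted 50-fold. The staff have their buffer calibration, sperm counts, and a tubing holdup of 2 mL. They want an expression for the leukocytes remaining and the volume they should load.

Begin with what determines a cell's exit: its position across the channel at the fork. Buffer calibration predicts purity only if that position is unchanged.

Dilution brings average viscosity close to that of buffer, but it need not dissolve gel fragments. If these collect at the inner wall, they can displace large cells outward. Sperm already travel on the outer side, so their recovery stays normal even when most large cells accompany them. This mechanism is a hypothesis based on limited bead evidence in human semen, and horses need their own verification.

Let N0 be the number of large particles loaded, and let ci be the fraction retained in the outer output on pass i. Reloading that output gives

Nn / N0 = c1 × c2 × … × cn.

This reduces to cⁿ only if the fluid stays the same. However, each pass appears to break up or discard interfering material. Thus c can start near one and approach its small buffer value after a pass or two. Using the buffer value throughout promises too much, while using c1 throughout wrongly suggests that continuing is futile.

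Volume follows Vn ≈ V0 / 2ⁿ. Four passes with a 2 mL holdup therefore require more than 32 mL. Loading 50 mL leaves about 3 mL, with sperm roughly ten times as concentrated as in the diluted feed.

The procedure follows from these relations.

1. Grade the thread, provisionally using human limits: low up to 2 cm, intermediate to 4 cm, and high above. Anticipate displacement beyond the low grade.
2. Make 1 mL up to 50 mL, adding fluorescent 10-µm leukocyte surrogates and 6-µm sperm tracers for testing.
3. Run four passes at the washed-cell flow rate, keeping only the outer output.
4. Measure every ci and sperm recovery, and image the large beads' return inward.
5. Finish when the product meets the target. Dilute further or prewash if focusing stays disturbed.
6. Confirm with stallion leukocytes, and test motility and viability independently.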